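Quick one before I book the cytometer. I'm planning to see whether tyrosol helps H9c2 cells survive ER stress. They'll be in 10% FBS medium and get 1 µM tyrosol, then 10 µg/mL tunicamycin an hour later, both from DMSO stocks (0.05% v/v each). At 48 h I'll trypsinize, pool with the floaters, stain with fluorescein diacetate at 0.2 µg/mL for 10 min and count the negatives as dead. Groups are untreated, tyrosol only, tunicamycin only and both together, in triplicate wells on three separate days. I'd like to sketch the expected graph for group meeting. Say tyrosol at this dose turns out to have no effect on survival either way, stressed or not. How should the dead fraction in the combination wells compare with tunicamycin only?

Fluorescein diacetate enters cells freely, and esterases convert it to fluorescein, which stays inside only while the membrane is intact. Live cells are therefore bright and dead ones dim. Since you're pooling the floaters with the trypsinized cells, the negative fraction covers the whole well, including cells that detached as they died.

The one other difference between your two stressed groups is solvent, with 0.1% DMSO in the combination and 0.05% in tunicamycin only. For that to move the bars, the extra 0.05% would have to kill an appreciable share of the cells. DMSO toxicity over a couple of days generally becomes a concern at roughly 0.5 to 1% and above, and 0.1% is a routine, well-tolerated level for H9c2 cells in serum. Any contribution will be lost in ordinary well-to-well variation next to 48 h of tunicamycin at 10 µg/mL.

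So if tyrosol does nothing, the combination wells should have the same dead fraction as tunicamycin only, within experimental scatter. Sketch two low, equal bars for untreated and tyrosol only, perhaps roughly 5 to 10% dead, and two clearly higher, equal bars for the tunicamycin groups. Their exact height will depend on your cells' sensitivity. Average the triplicates within each day and show the three daily means as points, expecting the small gap between the two high bars to have no consistent direction.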